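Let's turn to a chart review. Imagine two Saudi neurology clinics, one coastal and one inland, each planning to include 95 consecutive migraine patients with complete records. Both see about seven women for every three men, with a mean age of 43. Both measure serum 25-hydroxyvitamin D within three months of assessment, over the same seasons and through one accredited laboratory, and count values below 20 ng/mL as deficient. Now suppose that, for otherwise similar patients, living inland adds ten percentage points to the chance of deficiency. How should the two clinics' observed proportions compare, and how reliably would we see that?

I'll follow a patient from the clinic door to the final count. Women are more likely to enter the sample, and if they are more often deficient, that raises both clinics' proportions. Even a 20-point sex gap would add only four points relative to an evenly mixed sample, equally at both sites, so it cancels from the difference.

Next, untested patients drop out, and some others may take supplements before their blood draw. That would distort the comparison if the clinics' practices differed substantially, but nothing suggests they do. The serum then meets the same laboratory and cutoff over the same seasons.

What remains is counting noise. With prevalence near one half, the standard error of the difference is the square root of 2 × 0.25/95, or about seven points, which is large beside ten.

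I therefore expect the inland proportion to be about ten points higher, or nine to ten more patients, with a 95% margin of roughly 14 points either way. Inland would come out higher in about nine studies out of ten, but reach two-sided 5% significance in only about three. For 80% power, I would need roughly 400 patients per clinic.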